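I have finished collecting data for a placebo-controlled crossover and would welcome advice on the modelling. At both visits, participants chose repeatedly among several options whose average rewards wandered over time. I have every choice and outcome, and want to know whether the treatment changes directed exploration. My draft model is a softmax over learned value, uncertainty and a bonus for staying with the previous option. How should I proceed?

The most important change is to replace the stay bonus with a fading record of all past choices. People return to options picked several trials ago regardless of reward. Those options have low uncertainty, so your draft can mistake repetition for dislike of uncertainty. A treatment that loosens repetition then pushes estimated exploration upward, potentially hiding a real decline.

1. Regress choices on several lags of choices and rewards. Choice effects beyond the first lag support a longer memory.

2. Track each option's expected reward μ with a Kalman filter.

3. Start a trace H at zero in each session. After each choice, update every option by H_i ← H_i + α(1[i chosen] − H_i), with α between 0 and 1. Small α means long memory, and α = 1 reproduces your stay bonus.

4. Let U_i be the number of distinct alternatives sampled since i was last chosen, giving untried options the maximum. With only two options this just encodes the last choice, so use another uncertainty measure.

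5. Using values held before each choice, calculate P(i) ∝ exp[β(μ_i + φU_i + ρH_i)], where β is inverse temperature, φ is directed exploration and ρ is perseveration strength.

6. Fit hierarchically with treatment shifts on β, φ, ρ and logit α. The group shift in φ answers your question.

7. Within each condition, cross-validate the four pairings of trace or stay bonus with count or Kalman uncertainty. The count can fit at least as well, but its advantage is uncertain once the trace is included.

8. Test parameter recovery, especially that simulated changes in ρ or α alone do not return as changes in φ. Expect the trace to tie with the stay bonus on data generated from the latter.

9. Report the exploration shift under each model, remembering that its units depend on the bonus. Evidence on how the trace changes treatment estimates is thin, so assume no particular size or direction. If α is near 1 in both conditions, your stay bonus suffices.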